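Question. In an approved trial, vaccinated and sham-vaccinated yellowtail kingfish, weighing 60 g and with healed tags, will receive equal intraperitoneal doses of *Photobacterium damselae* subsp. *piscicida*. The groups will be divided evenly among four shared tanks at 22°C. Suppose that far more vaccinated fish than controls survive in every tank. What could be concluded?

Model answer. Survival is being read as resistance to an applied agent, which can mislead if a barrier keeps that agent from arriving. For this to happen, the barrier must lie between the point of delivery and the target. That is probably why brief baths give low, erratic mortality in intact kingfish even at 10⁷ CFU/mL, and become dose-dependent after a 1–2 mm tail cut under anesthesia.

These doses, however, go directly into the body cavity. Skin and mucus cannot have spared the survivors, and injection gives dose-dependent mortality in this species.

The ordinary conclusion therefore holds: the vaccine protects against injected challenge. Shared housing is sound, since spread to uninjured tankmates is rare and mixing balances tank effects. Report relative percent survival as 100 × (1 − vaccinated mortality/control mortality).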